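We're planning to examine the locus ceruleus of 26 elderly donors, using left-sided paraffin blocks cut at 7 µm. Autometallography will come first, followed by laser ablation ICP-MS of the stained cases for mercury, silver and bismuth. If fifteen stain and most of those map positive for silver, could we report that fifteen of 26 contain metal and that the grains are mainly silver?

Your design drops cases for lacking a single marker. True positives that don't carry it then vanish from the count. In Listeria tracing, discarding isolates without a lineage's marker gene can lose near-identical members of the very clone being sought.

Your marker is a reactive inorganic deposit, whereas ablation registers the element in any form. Fifteen would therefore probably be an undercount.

The evidence is thin, but expect metal in half or more of your eleven unstained cases, most often silver. Chemical form probably counts for more than the stain's superior sensitivity. Run both methods on all 26, since ablation also misses some stained cases, and report all four combinations of results.

A silver map also only nominates a candidate for the grains. Pretreat an adjacent section with potassium cyanide, observing cyanide precautions, and stain again. Disappearing grains support silver, while surviving grains point to mercury or bismuth.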